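When a score responds to two things and we name it after one, differences in the other get reported under the wrong name.

Psychologists meet this when they score exploration as choosing the worse of two options. Reverse the rewards, and the worse option is the one that people have been choosing all along. Those with the strongest habits now appear to be the keenest explorers.

Neuroscientists meet it when estimating, from slow calcium movies, how much one burst of activity feeds the next. Following only a few neurons lowers the estimate. An animal with fewer visible cells therefore appears to have a more subdued network.

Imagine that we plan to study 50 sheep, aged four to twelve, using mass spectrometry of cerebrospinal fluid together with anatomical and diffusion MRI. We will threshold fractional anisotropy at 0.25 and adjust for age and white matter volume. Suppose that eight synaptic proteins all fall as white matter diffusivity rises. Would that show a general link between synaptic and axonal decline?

Notice that all eight results share the same fluid and the same anatomy. One outside influence on those could produce every correlation, so their agreement offers little protection. Our version of habit or cell count is ventricle size, although it may act twice, diluting the proteins and mixing fast-diffusing fluid into the voxels. That is a proposed explanation in humans and only a suspicion in sheep, but it predicts exactly these negative slopes.

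We couldn't yet claim the link, even with our threshold and covariates. Take ventricular volume, regress it on intracranial volume, and put the standardised residual into the model. Refit all eight proteins separately, in each region, and show both sets of coefficients with confidence intervals. Those that persist are independent of ventricular size. Because enlargement also marks true degeneration, say of those that shrink substantially that we cannot separate them from it.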